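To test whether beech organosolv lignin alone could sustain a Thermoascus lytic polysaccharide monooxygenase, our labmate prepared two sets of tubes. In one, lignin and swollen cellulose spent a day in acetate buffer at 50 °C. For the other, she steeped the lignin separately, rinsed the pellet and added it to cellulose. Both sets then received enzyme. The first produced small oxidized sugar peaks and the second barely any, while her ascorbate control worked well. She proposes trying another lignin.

Before giving up on beech, she needs the condition that neither set provided, which is fresh lignin meeting cellulose and enzyme at once. The rinsed pellet probably lost the soluble phenolics that seem to shuttle electrons, and the solid appears slow to replace them. Her first set looks safer because it kept its liquid, but a day's warm standing can reduce output too, for reasons still unclear. The ascorbate control shows that the enzyme is active without ruling out either problem.

I recommend starting from dry powder at 10 mg/mL, adding buffer and 2% w/v swollen cellulose, and following immediately with 25 mg enzyme per gram of cellulose. She should shake the complete suspension for 24 hours at pH 5 and 50 °C, with enzyme-free and donor-free controls.

Not every laboratory finds a penalty for waiting, and the supporting data are slight. She can settle it for her system by replicating the first set alongside, matching the time with enzyme and comparing blank-corrected areas. Only if fresh mixtures also perform poorly is it time to change lignins.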